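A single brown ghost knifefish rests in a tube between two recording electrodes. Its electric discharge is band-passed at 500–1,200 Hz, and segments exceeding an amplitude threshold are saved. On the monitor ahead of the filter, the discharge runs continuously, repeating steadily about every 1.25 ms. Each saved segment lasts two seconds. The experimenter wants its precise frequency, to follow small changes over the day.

An oscillation lasting T seconds has a spectral width of roughly 1/T. A 30 ms burst therefore spans tens of hertz and can trigger detection from outside a passband. In that case, its peak must be sought in unfiltered data, beyond the band.

Here the discharge is continuous, so T is 2 seconds and the width is about 0.5 Hz. Its period puts the fundamental near 800 Hz, hundreds of widths inside either edge. Filtering cannot hide that peak. Take each filtered segment's Fourier transform and report the frequency of maximum power.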